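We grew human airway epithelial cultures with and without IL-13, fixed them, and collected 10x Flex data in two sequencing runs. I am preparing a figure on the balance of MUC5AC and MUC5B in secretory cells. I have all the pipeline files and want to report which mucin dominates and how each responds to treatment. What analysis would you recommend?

Default sums should serve for each mucin's treatment response, because constant probe efficiency largely cancels. Deciding which mucin dominates is harder. Probes against one transcript can differ over a hundredfold, so one mucin might be counted by three effective probes and the other by just one.

1. Restrict the raw probe-by-barcode matrix to real cells, pooling treated and untreated cultures.
2. Find each probe's mean, counting zeros, and calculate r = probe mean / highest probe mean for its gene. Examine both mucins before going further.
3. Remove probes with r below 0.2, using one shared list for both runs to avoid creating a batch effect. Try 0.1 and 0.3 as well.
4. In each cell, divide the summed retained counts by the number of retained probes, and then normalize. Dividing by all designed probes would preserve the bias.
5. Confirm that each leading probe marks secretory cells and that discarded probes reveal no rare population.

Filtering has not been shown to improve accuracy, so plot both versions. If the mucins swap order, report their balance as unresolved.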